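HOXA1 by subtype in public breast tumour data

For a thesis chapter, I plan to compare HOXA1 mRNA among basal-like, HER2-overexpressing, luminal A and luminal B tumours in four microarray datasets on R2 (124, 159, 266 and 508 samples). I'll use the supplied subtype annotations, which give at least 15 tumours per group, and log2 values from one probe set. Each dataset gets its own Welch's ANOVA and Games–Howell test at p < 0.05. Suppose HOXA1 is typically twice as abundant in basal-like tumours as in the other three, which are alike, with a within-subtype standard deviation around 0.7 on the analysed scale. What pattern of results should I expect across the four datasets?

I'll first put the effect on the analysed scale. A twofold difference is one log2 unit, which is about 1.4 standard deviations. With only 15 tumours in each group, the standard error of a pairwise difference is roughly 0.26, giving an expected t near 3.9 against a Games–Howell threshold of about 2.7.

Next I wonder what the processing does to this transcript. Extraction, amplification and labelling can lose signal unevenly, while nonspecific binding to the probes adds a background that compresses ratios for a modestly expressed gene like HOXA1. If that halved the log difference, the smallest comparisons would often fail. However, losses shared across samples cancel in a log difference, and the stated spread already includes technical noise. Serious compression requires a probe set near background, which nothing here suggests and the intensities would readily show.

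I also consider the tissue itself, since bulk samples contain stroma and immune cells. Their RNA could affect which cells I credit with the expression, but the supposed twofold difference is between whole tumours, so it leaves this prediction intact. Differences in handling between cohorts also matter little, because each is analysed separately.

I would expect a significant Welch's ANOVA in all four datasets, with basal-like tumours about one log2 unit above the other three subtypes. Even with 15 per group, power is roughly 98% for the overall test and 85 to 90% for each basal-like comparison, and the real groups will mostly be larger. All three basal-like contrasts should be significant almost certainly in the 266 and 508 sample sets, and probably in the other two. Any miss is likeliest to be basal-like versus HER2-overexpressing in a small cohort. Comparisons among HER2-overexpressing, luminal A and luminal B should be nonsignificant, apart from an occasional chance result.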